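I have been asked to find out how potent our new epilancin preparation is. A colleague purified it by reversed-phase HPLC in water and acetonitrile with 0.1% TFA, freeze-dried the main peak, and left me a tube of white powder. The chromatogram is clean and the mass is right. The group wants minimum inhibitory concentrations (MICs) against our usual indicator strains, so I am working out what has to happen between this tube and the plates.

The TFA matters here, because such a cationic peptide holds trifluoroacetate through freeze-drying. That can make an epilancin look much weaker, even at levels the bacteria would never notice, so I cannot simply add water.

I will dissolve the powder in 2 mM HCl, freeze it in liquid nitrogen, and lyophilize it overnight, at least three times over. TFA evaporates and chloride stays. Only then will I add sterile water and measure the concentration. The size of the benefit is uncertain, so I will save some untreated powder to test at matched molarity.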